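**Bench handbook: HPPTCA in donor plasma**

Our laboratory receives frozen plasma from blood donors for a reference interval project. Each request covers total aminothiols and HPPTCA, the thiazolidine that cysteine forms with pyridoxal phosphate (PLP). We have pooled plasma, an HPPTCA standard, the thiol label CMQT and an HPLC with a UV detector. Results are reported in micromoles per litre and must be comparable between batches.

Plan the day around step 4, because prompt injection shows little or no HPPTCA.

1. Spike pooled plasma with 1–100 µM HPPTCA and process these calibrators like the samples. The unlabelled stock is unstable, so keep it dark at 4 °C and discard it after four hours.
2. Combine 50 µL plasma, 50 µL of 0.2 M phosphate (pH 7.4) and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. Allow 15 minutes to reduce disulfides.
3. Add 10 µL of 0.1 M CMQT. Five minutes suffices to label free thiols.
4. Add 10 µL of 3 M perchloric acid and **leave the tubes at room temperature for five hours**. Only now does leftover CMQT slowly label HPPTCA, probably because acid opens its ring. Do not chill, neutralize or remove the reagent. Rushed samples read low, and rushed calibrators make later samples read high.
5. Spin at 12,000 × g for ten minutes at 4 °C to clear protein. Supernatants can wait at room temperature because the completed peak holds for at least 48 hours.
6. Use a C18 column with 0.1 M trichloroacetic acid (pH 1.7) and 11–40% acetonitrile over eight minutes, reading at 355 nm. This brings HPPTCA out ahead of the aminothiols.
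7. Calibrate by peak height, subtracting the unspiked pool because it has its own signal. Percentage recovery is 100 × (spiked result − unspiked result) / added concentration.
8. Verify the plateau with hourly injections of one preparation and another the next day, since the timings come from a single laboratory. Cysteine barely moves and cannot indicate completion. Repeat this after changing temperature, acidity or reagent excess, or if you spin first.
9. Check identity, since reported endogenous levels still need independent confirmation. Cysteine, cystine and PLP should each give nothing at this position. Sodium hydroxide pretreatment of plasma ultrafiltrate should abolish the peak and increase cysteine.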